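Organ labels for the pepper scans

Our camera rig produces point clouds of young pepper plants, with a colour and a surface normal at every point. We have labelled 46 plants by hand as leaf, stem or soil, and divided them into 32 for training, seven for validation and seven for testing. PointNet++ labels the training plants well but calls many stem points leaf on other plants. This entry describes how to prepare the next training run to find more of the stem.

1. Scale each plant to unit height and compute normals now, so that they describe the clean surface.
2. At every training load, add independent Gaussian noise with standard deviation σ to each coordinate. Turn off clipping, which would cap this jitter. Keep colours, normals, labels and evaluation clouds intact.
3. **Try σ = 0, 0.02, 0.04, 0.08 and 0.12, even if the peppers become unrecognisable.** This step matters most. Jitter matched to rig error may do almost nothing, whereas roughly 4-11% of plant height can add about 15 points of stem F1, probably by preventing memorisation of positions.
4. Compare validation stem F1 over several seeds, because class averages dilute the change. Go higher if it is still rising, then choose within the plateau.
5. Check that validation loss no longer climbs during training, and confirm on the test plants, since selection flatters validation scores.

The evidence is limited, and early stopping, other augmentations or more data may shrink the gain. With coordinates alone or normals recomputed afterwards, heavy jitter is untested and could hurt, so keep small values too.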